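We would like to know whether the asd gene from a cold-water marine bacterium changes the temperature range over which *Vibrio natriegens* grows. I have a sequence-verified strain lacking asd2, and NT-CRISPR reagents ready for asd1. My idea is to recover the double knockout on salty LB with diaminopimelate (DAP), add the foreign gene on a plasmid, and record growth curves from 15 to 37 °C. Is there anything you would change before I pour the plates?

Put a working asd in before deleting asd1. Supplied DAP does not seem to rescue *V. natriegens*, possibly through poor import, so your plasmid-free knockout is unlikely to appear. Use a compatible, curable helper that constitutively expresses native asd1, with the guide target silently altered and no homology arms. Delete the chromosomal gene, verify by flanking PCR and sequencing, introduce the foreign gene, and cure the helper last. Evidence is limited to one background, so check by editing an empty-vector strain on DAP in parallel.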